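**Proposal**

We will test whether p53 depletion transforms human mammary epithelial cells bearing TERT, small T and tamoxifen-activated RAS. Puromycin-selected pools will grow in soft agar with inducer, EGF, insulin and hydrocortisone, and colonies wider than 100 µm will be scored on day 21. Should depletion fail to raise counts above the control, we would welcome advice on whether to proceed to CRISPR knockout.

**Review**

Both the experiment and its fallback examine cells that want for nothing. A component called upon only under strain will seem dispensable in that state, however completely it is removed. Electrophysiologists meet this with certain PIEZO1 channel mutants, which appear unresponsive to a drug until the membrane is stretched.

Your medium may similarly spare p53 from acting. A knockout could then cost months and reinforce a false negative, because continuous EGF, insulin and hydrocortisone can let p53-intact controls form as many colonies as depleted cells.

If control counts are high, make delayed supplementation your first fallback. Wash the pools, and prepare both agar layers and the overlay with inducer but without these three additives. Return to complete feeds with inducer on day 3, retaining a continuously supplemented comparison. This lowers the control background while knockdown cells form substantially more colonies. Three days is a working duration, so if neither pool grows, check viability and shorten it.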